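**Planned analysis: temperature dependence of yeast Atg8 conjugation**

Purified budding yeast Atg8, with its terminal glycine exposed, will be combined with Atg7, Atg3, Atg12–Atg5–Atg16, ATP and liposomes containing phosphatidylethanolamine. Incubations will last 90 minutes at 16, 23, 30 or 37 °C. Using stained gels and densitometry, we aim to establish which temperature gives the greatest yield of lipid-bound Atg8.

Yield is conventionally read from the faster band of the whole mixture, yet that band may include protein bearing no lipid. With mammalian LC3B, the soluble AMPylated intermediate made by ATG7 can run alongside the conjugate. Yeast Atg7 uses the same chemistry, so an apparent temperature optimum could partly reflect accumulated intermediate.

Our measurement will therefore use sedimented membranes. Intact reactions will be centrifuged for 30 minutes at approximately 180,000 × g. Supernatants will be removed immediately, and matching proportions of both fractions will be analyzed. Yield will equal the fast pellet signal as a percentage of all Atg8 across the two lanes.

At each temperature, a mixture lacking Atg3 will show what activation alone contributes. Leaving out ATP blocks activation too, so it cannot serve this purpose. Liposome-free tubes will reveal nonspecific pelleting, and a lipid tracer will report membrane recovery.

The evidence for co-migration comes from LC3B and may not extend to Atg8 on our gels. We will measure the fast supernatant band and accept whole-mixture readings only if its share is negligible at every temperature.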